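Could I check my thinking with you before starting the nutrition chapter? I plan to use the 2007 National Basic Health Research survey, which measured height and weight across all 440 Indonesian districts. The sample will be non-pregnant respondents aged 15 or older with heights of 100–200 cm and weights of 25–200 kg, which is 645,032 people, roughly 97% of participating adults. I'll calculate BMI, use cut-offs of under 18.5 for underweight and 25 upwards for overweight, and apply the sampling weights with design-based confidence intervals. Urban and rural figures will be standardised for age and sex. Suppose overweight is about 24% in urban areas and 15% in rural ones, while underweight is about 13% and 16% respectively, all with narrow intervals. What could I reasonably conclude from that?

You could conclude that Indonesia in 2007 had a double burden of malnutrition among adults, with underweight and overweight both common in urban and rural areas. Overweight was about nine percentage points higher in urban areas, or 1.6 times the rural prevalence, while underweight was about three points higher in rural areas. Overweight clearly predominated in towns and cities, whereas the two were about equally common in the countryside.

I did wonder whether the cleaning might trim the very tails you want to measure, but those limits are very wide. Someone 150 cm tall and weighing 25 kg has a BMI of about 11, so even severely thin adults stay in, and almost nobody would exceed 200 kg. Values outside those ranges will mostly be recording errors. Leaving out pregnant women is appropriate, since their weight gain makes the usual cut-offs misleading.

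Then there is the amount removed, which is only about 3%. Supposing that share applied in each setting and every excluded rural person were overweight, rural prevalence would rise only to roughly 18%, still far below the urban figure. Erasing the smaller underweight gap would need nearly all the excluded urban people to be underweight and almost none of the excluded rural people, which isn't credible. Realistic shifts would be fractions of a point.

The weights and design-based intervals account for how the sample was drawn, and standardisation means that age and sex composition doesn't explain the contrast. I'd go ahead and build the chapter around that finding: among non-pregnant people aged 15 and over, roughly 37% in urban areas and 31% in rural areas fell outside the normal BMI range, with overweight more concentrated in cities and underweight persisting in both settings.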